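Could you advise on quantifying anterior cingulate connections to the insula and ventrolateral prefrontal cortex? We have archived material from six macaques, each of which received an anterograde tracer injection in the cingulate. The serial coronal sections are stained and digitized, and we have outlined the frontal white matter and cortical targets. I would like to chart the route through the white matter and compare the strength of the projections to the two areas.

You can go ahead with conventional charting. These connections are easily missed in human diffusion tractography, where an algorithm follows local orientation estimates and gets diverted by large anterior–posterior bundles. That is the setting for dividing orientation amplitudes by their variability across subjects. Your label was transported inside the axons themselves, so an unlabeled bundle crossing their path cannot redirect it, and there is nothing to reweight.

1. Verify each injection site, noting any spread into adjacent cortex or white matter.
2. Follow labeled axons through successive sections, recording their lateral course and any turn backward through the extreme capsule.
3. Define both targets by the same architectonic criteria in all animals.
4. Estimate terminal labeling with systematic random sampling, distinguishing boutons from passing fibers.
5. Express each target's label as a share of the total measured in that animal, since injection size and uptake vary.

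Compare the two areas within each monkey and show all six pairs of values. If a projection is sparse, check injection placement and staining quality, and then report it as observed.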